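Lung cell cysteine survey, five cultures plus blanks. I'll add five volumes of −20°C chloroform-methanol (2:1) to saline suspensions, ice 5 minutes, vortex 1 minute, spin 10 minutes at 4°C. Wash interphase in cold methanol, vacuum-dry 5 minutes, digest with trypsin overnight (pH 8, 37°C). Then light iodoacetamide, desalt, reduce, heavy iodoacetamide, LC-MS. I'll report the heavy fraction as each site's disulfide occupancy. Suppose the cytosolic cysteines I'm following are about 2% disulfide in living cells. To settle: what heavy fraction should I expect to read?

The obvious expectation is about 2% heavy, since free thiols take the light label and only disulfides remain for the heavy one. That requires each cysteine to keep its original state until the first alkylation.

Oxygen is more soluble in organic solvents than in water, so extraction could cause some oxidation. However, it lasts only about twenty minutes in the cold, with the proteins precipitated, and should contribute little.

The digest is far more serious. Thiols are still unblocked, the cell's reducing systems are gone, and the peptides spend all night in aerated buffer at pH 8 and 37°C. An appreciable share of cysteine is then thiolate, which forms disulfides with help from trace metals and exchanges with existing ones. All these newly oxidised sites will read as heavy. Blanks won't reveal this, and five cultures could agree well while sharing the same bias.

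Thiols need blocking at harvest. Lyse in denaturant with excess light iodoacetamide and EDTA, or quench with cold trichloroacetic acid and resuspend directly in that mixture. Then remove the reagent, reduce, label with heavy and digest. A fully reduced protein spiked in at lysis will measure the remaining artefact. Even then, heavy label includes other reducible modifications.

As written, the 2% expectation fails. Expect a much higher, site-dependent heavy fraction, roughly tens of percent and possibly most of some peptides, which cannot be reported as cellular disulfide occupancy.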